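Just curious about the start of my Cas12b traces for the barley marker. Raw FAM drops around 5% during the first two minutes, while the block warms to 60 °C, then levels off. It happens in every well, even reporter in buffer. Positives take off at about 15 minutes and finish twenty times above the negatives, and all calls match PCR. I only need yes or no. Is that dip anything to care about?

No, that dip is harmless. FAM fluorescence changes with temperature, and a small fall during warming is normal, especially in Tris buffers, whose pH drops as they heat and dims the dye a little. Seeing it with reporter in buffer alone tells you it doesn't involve Cas12b or your barley samples.

It is over long before your positives take off, and 5% is tiny beside a twentyfold separation. With every call matching PCR, I'd carry on as you are.

If your software subtracts a baseline, set the window after the dip and before any rise, say minutes 3 to 8, so the warm-up doesn't tilt the corrected curves. If you call from raw endpoint values, there's nothing to change.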